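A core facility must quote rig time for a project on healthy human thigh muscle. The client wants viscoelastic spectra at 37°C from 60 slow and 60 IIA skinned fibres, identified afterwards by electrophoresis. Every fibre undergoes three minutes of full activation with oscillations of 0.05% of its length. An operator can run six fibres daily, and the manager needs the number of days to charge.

Each mounted fibre belongs to a given type with probability p and passes with probability s, so days = 60/(6ps), taking whichever type needs longer.

Guessing that heat spares only a fifth of IIA fibres (p ≈ 0.55) gives 91 days. However, with glutaraldehyde-fixed ends, an initial 15°C activation and such small oscillations, s is about 0.95 for both types. The scarcer slow fibres (p ≈ 0.35) then govern, giving 31 days. Specify that preparation and quote 33, allowing 12% exclusions. Confirm survival during the first week, since experience across laboratories is lacking.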